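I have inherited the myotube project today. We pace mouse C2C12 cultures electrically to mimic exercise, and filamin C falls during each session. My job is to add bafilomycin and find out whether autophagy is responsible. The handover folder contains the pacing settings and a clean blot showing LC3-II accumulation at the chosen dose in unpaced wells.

What would continued filamin loss tell me? It would tell me little unless the block survives pacing, which that blot cannot show. Current can strip away most of the LC3-II that bafilomycin builds up. The evidence is sparse and may not extend to muscle, so I will check.

I need paced and sham wells, each with vehicle or drug throughout. I will lyse them the moment pacing stops, since rest could restore the marker. Only if the drug's increase in normalized LC3-II is clear and comparable in both conditions will I count continued loss against autophagy.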